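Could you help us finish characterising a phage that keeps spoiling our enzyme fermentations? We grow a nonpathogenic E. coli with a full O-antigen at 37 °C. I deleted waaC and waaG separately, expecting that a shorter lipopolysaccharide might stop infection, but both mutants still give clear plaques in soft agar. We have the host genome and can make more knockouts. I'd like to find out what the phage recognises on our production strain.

Keep the core on your list. Both deletions also removed O-antigen, possibly giving the phage access to a protein that your production strain keeps covered. You could get those plaques even if normal infection absolutely required a core sugar. The first two steps matter most.

1. Identify your core type from the genome and delete a gene that adds a side branch, aiming to preserve O-antigen. In Salmonella Typhimurium the choice would be waaB, but your core may need a different gene.
2. Compare mutant and parent lipopolysaccharide (LPS) on a silver-stained gel. Their ladders should look alike. A faint ladder means that proteins may again be exposed.
3. Complement the deletion. Also make ΔwaaL, which lacks O-antigen but retains the entire core.
4. Titre the phage on all strains. Divide titres on smooth derivatives by the parent's, and those on ΔwaaC and ΔwaaG by the titre on ΔwaaL.
5. Assay adsorption throughout, including on your two sensitive mutants. Incubate 0.01 phage per cell for 20 minutes, pellet the cells, and calculate 1 − (supernatant titre / cell-free control titre). Refine the timing with a time course on the parent.
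6. Read the branch mutant first. Resistance reversed by complementation means that the sugar is needed. Sensitivity excludes that sugar alone. A truncation that plaques normally but adsorbs badly suggests that the core assists binding to rough cells.
7. Examine ΔwaaL. Resistance indicates a need for O-antigen and makes the truncations uninformative, while increased sensitivity marks O-antigen as a barrier.
8. Preincubate phage with purified LPS. If it binds the branch sugar, parental and complemented LPS should block adsorption, and branch-mutant LPS should fail to.
9. Knock out candidate proteins in both smooth and rough backgrounds.

Evidence for this change of route comes from a single phage and host, so step 9 is your check on whether it applies here.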